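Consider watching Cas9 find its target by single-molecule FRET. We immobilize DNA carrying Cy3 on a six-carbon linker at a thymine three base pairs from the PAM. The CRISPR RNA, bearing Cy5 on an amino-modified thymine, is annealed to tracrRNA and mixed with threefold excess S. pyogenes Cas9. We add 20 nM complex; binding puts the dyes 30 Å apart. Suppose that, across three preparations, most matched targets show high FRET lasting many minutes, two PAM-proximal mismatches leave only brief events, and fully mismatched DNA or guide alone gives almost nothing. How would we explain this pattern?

A separation of 30 Å is well inside the Cy3–Cy5 Förster radius of roughly 55 Å, so high FRET reports a guide held at the target site. The near absence of signal with guide alone shows that this requires Cas9, while fully mismatched DNA shows that it requires complementarity.

One concern is that the dyes could obstruct Cas9, particularly with Cy3 so close to the PAM. To explain the pattern, however, interference would have to create the difference between targets carrying the same labels. Most matched targets bind for many minutes across three preparations, which argues against serious obstruction, and a flexible six-carbon linker gives the dye room to move aside. A modest energetic penalty could shift absolute lifetimes, but is unlikely to generate this sequence dependence. A cleavage comparison with unlabelled components would matter for claiming native catalytic rates, but the binding interpretation does not depend on it.

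Photobleaching or blinking could also end an event early. Yet the same dyes last for minutes on matched DNA, so under the same illumination they cannot account for the brief mismatched events. Bleaching mainly makes the matched lifetime a lower bound.

The pattern is best explained by PAM recognition followed by directional RNA–DNA pairing. Cas9 opens the duplex beside the PAM and tests the seed sequence first. A match lets the R-loop extend into a very stable complex, whereas two PAM-proximal mismatches stall it early, so it collapses and Cas9 leaves. On fully mismatched DNA, encounters are mostly too brief to detect. Because Cas9 holds on to its products after cutting, the long-lived signal reports stable target recognition without distinguishing cut from uncut DNA.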